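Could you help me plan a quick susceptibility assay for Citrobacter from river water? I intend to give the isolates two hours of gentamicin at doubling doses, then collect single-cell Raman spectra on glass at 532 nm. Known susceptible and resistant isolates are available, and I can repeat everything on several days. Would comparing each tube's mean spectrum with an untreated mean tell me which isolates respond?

Look at individual cells before committing to means. In a susceptible laboratory E. coli strain, gentamicin drives spectra in opposing directions, and about half the cells look unchanged near the minimum inhibitory concentration (MIC). If Citrobacter does likewise, a responding isolate would give a misleadingly faint mean.

Treat a known susceptible isolate near and above its MIC. Measure about 50 cells per dose and 50 same-day controls. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹ and subtract the control mean. Plot the first two principal components, keeping doses and days apart.

If the spread is one-sided with a clear mean, start with your averages. If nothing moves, check the signal and confirm drug activity by plating.

If treated cells flank the controls, first try a radial-kernel support vector machine on the full spectra, labelling untreated cells "no effect" and inhibited cells "effect". Let five new treated cells, corrected against five controls, vote on each dose.

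Whether voting improves on averaging is unsettled. Score both against growth tests on days withheld from training, including resistant isolates, and keep whichever calls susceptibility better.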